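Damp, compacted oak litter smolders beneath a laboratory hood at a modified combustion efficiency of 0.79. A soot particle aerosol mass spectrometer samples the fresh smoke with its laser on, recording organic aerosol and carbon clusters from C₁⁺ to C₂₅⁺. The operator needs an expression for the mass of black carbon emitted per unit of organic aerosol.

Ordinarily one sums the clusters, but that also counts carbon probably charred from organics by the laser. Write each nitrate-equivalent signal as Cₙ = sootₙ + excessₙ. The excess lies mainly at n ≥ 5, peaking at C₅⁺, and those ions can carry nine-tenths of the total. Dropping them leaves

black carbon = (C₁ + C₂ + C₃ + C₄)/(RIE × CE),

where RIE is the relative ionization efficiency for these four ions and CE is collection efficiency. Divide by simultaneous laser-on organic aerosol. This boundary is empirical and lightly tested, so verify the ratio with thermal-optical filter analysis.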